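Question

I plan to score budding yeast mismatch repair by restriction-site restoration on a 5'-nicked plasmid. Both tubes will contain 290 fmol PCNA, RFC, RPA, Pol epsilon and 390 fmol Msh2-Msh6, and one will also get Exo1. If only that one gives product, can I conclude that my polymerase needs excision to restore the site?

Best answer

Your blank contains a protein that binds the polymerase's clamp and outnumbers it. When a shared partner runs short, an activity can vanish from view. With Pol delta, that would matter: it restores the site by strand displacement, leaving a slow, flap-bearing fragment, but Msh2-Msh6 at your ratio nearly silences it, possibly by competing for PCNA. Product returns with nuclease, so you would wrongly infer that the polymerase could do nothing alone.

However, there must be displacement to suppress, and Pol epsilon doesn't displace strands. Your blank conceals no such activity. Run the two tubes as planned, and read product appearing only with Exo1 as dependence on excision.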